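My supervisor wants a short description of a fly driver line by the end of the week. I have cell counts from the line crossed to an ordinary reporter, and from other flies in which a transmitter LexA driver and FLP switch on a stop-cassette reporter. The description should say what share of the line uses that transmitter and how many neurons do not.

Both numbers require the intersection to lie inside the pattern I counted, which I have not verified. It could include many outside cells, since transmitter intersections can together approach double their parent. That evidence is narrow, so I need my own measurement. I will label the transmitter in the parent genotype, using GABA staining or in situ hybridisation, and divide double-positive cells by all reporter-positive cells in each animal. Failing that, I will give each count with its genotype, spread and sample size, and omit the share and the remainder.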